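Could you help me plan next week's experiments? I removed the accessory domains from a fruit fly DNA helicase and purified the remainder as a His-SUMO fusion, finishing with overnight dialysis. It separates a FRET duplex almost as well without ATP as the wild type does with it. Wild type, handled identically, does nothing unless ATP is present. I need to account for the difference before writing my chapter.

The standard response is to screen for nuclease and then propose passive melting, but that skips the possibility that your fusion arrived already fueled. Wild type cannot control for this, because constructs may differ in how much nucleotide they keep. Support comes from very few proteins, so test yours in this order.

1. Blank with the dialysis buffer and obtain A260/A280 for each preparation. Expect approximately 0.6 from protein alone. A figure approaching 1 suggests bound nucleotide or nucleic acid.

2. Return half the fusion to dialysis, renewing the buffer until the figure stabilizes near 0.6. Look for nucleic acid if it will not drop, and verify protein integrity by SDS-PAGE.

3. Match the concentrations of the two halves and assay each with and without ATP. This matters most. Activity that is lost on dialysis and recovered with ATP favors carryover, whereas unrecoverable loss suggests damage.

4. Prepare the fusion's Walker A lysine-to-alanine mutant identically. Its inactivity would argue against contamination.

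Turn to nucleases and melting if activity outlasts depletion or mutation. Meanwhile, your chapter should say "without added ATP."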